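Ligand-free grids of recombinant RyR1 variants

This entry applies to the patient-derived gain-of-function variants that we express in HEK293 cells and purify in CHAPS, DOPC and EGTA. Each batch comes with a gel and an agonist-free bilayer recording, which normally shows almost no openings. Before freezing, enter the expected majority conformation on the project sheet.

1. Do not enter "closed" from the resting trace. CHAPS with lipid can apparently push a sensitized variant mostly open while wild type remains shut.
2. Record both with 2 mM ATP at 40 nM free calcium, because gentle stimulation reveals sensitization. If the variant opens far more, enter "possibly mostly open."
3. Purify, freeze and process wild type identically. Class fractions reflect the preparation, so they are interpretable only beside this control.
4. Inspect the pore in a pilot dataset, because the evidence is limited and some variants stay closed.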